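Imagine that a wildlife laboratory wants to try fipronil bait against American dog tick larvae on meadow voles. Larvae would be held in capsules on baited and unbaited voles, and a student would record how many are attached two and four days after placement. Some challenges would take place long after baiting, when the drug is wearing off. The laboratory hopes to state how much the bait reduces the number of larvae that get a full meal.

Question 1. Why hesitate to treat the decrease between visits as the number fed?

Answer. For Ixodes scapularis larvae on fipronil-baited white-footed mice, that shortcut misses proportionally more feeding on treated hosts, so partial protection can look complete. It is not known whether this carries over to dog ticks on voles.

Question 2. How can the student find out?

Answer. Keep a few unbaited and a few partly protected voles over individual water moats. Make both attachment counts, and gather replete larvae twice daily until day 4 has passed and live larvae have stopped feeding. Compare each vole's decrease with the number gathered beneath it.

Question 3. What should follow from the comparison?

Answer. If the decrease captures an equal share in both groups and is never zero for a vole with survivors, use it per vole as an approximate index, backing any 100% with recovery. Otherwise, gather replete larvae from every vole and compute 100 × (C − T) / C, where C is the unbaited mean and T the baited mean.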